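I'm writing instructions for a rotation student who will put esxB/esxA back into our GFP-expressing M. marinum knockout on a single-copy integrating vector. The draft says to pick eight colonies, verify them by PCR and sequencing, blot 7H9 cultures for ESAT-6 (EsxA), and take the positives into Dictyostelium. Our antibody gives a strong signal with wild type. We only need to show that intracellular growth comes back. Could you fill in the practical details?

Change "take the positives" to "take the genetically correct clones". These complements can grow about like wild type in amoebae even when a good blot finds no EsxA in broth. How common that is remains unknown, but your draft could discard the control you need. Give the student these steps.

1. Keep every colony with the right genotype, insert sequence and normal broth growth.
2. Probe lysates and filtrates for EsxA and EsxB beside wild type and knockout, including long exposures. Report this apart from rescue.
3. Infect with clones, wild type and knockout in parallel, confirming similar initial loads. Wash, then restrain extracellular bacteria with 5 µg/mL streptomycin plus 5 U/mL penicillin.
4. Record GFP for 72 hours at 25°C, and compare fold changes over independent infections.
5. If growth falls short, low expression is one possible cause. Recheck the construct and test the envelope lipid PDIM by thin-layer chromatography. If both are fine, try another clone or construct.

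Have the student accept a clone that reliably outgrows the knockout and nears wild type, even if its lane is blank.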